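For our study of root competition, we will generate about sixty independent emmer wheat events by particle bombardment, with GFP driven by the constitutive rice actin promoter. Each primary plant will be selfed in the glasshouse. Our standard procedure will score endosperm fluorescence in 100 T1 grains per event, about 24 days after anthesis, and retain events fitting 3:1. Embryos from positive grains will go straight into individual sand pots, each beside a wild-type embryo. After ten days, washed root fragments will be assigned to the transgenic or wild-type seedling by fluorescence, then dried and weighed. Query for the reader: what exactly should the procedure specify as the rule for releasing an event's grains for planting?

It helps to start with what bombardment delivers along with GFP. Each event usually carries several copies, some broken or rearranged, at its own chromosomal position. Both the arrangement and the position can affect where the gene is expressed and whether it is silenced. A 3:1 ratio suggests one expressing locus, but that locus may hold many copies, and calling the promoter constitutive does not guarantee that every event expresses it everywhere.

Now compare the tissue you screen with the tissue you weigh. Endosperm develops separately from the embryo, so an event could have bright, neatly segregating grains and still produce dim or patchy roots. In a mixed pot, every dark fragment is assigned to the wild type. Each mistake therefore subtracts mass from one competitor and adds it to the other, imitating a competitive disadvantage. Once the roots are broken up, fluorescence cannot reveal that error.

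Other worries are smaller. Positive grains include both hemizygotes and homozygotes, which may differ in brightness or silencing, but twenty seedlings will almost certainly include both. Roots have some fluorescence of their own, which wild-type seedlings let you recognise. Sand rinses away, washing does not remove GFP from intact cells, and drying comes after scoring. None of these needs a separate change.

The root check does need plants grown alone, so that you know who owns every fragment. It also takes ten days, so use the earliest spike for testing and later tillers for experimental grains of the right age.

Release an event only when its grains fit 3:1 (67–83 positive out of 100) and its roots pass a direct check. Grow twenty positive embryos alone in sand for ten days, wash and fragment their roots, and require every fragment, including fine laterals, to be distinguishable from wild-type fragments when scored blind. Poor root expression is an unproven risk for any one event, but I think it likely in some of sixty.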